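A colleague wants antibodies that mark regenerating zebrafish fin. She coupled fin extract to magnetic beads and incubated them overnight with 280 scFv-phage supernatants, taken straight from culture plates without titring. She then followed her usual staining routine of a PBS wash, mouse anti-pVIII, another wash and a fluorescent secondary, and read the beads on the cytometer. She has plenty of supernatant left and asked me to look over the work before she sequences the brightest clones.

Repeat the stain with anti-pVIII added directly to the bead and phage mixture, and wash only afterwards. Some phage cling to beads regardless of their scFv and survive a PBS rinse. Your routine exposes them to the full antibody dose, so your brightest clones may simply be your best producers. Free phage left in the well probably soak up that surplus antibody, while real binders can still stain enough to be found.

The mechanism is untested and the approach rests on one system, so check it on fin beads first. Run phage lacking scFv from 10^8 to 10^10/mL with and without the early wash, and adopt whichever gives the flatter, less variable background. Add a known binder if you have one, since positives could dim too.

After overnight binding, add anti-pVIII to 1 µg/mL and shake for an hour at room temperature. Pellet, wash once in PBS, and stain with secondary at about 4 µg/mL. Shortlist clones whose geometric mean is at least twice the control average, an arbitrary but usable line. Then titre them, sequence them and test them on fin sections.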